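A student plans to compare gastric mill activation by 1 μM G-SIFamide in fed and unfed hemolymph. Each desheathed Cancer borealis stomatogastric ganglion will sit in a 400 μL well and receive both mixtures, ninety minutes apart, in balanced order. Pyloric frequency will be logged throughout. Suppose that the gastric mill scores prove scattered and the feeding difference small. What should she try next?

Half her measurements would come from tissue that has already met the stimulus. Living systems often respond less as exposure is repeated or prolonged, so an initial effect is a poor guide to a later one. Yeast treated with fluconazole and cyclosporin A, for example, decline for a day but regrow by the third, for unknown reasons.

Here, whichever hemolymph comes second would look feeble. Balancing the order puts those low scores in both groups, adding scatter and shrinking any real difference.

In this circuit, one application of the peptide in hemolymph does suppress later gastric mill activation, even after hours of washing. The mechanism is unknown, and the peptide still speeds the pyloric rhythm, so her log would reassure her falsely. She should randomize fresh ganglia to one hemolymph type each, giving 15 minutes of hemolymph alone and then 15 with peptide. She should compare the fraction of rhythmic recording segments between ganglia, recognizing the rhythm by inferior cardiac neuron bursts of at least one second.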